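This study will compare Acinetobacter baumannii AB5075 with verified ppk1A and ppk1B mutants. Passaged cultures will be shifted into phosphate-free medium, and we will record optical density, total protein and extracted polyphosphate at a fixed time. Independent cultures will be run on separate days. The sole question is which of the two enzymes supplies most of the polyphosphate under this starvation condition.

Product measurements can mislead when they are used to choose which copy of an enzyme matters for a behavior. In passaged AB5075, ppk1B disruption lowers starvation polyphosphate and spares biofilm and motility, while ppk1A disruption reduces those behaviors without clearly lowering that polyphosphate. Results differ between labs, so anyone relying on that split should check it in their own strain.

Our endpoint is polyphosphate itself, under one condition. Knockouts plus product measurements answer that question directly, so we will use the standard analysis.

1. We will match all three strains for phase variant and passage history, and process them together on each day.
2. We will starve every culture for the same time and record optical density, so that any large growth difference is visible.
3. We will subtract the extraction blank and convert the signal to polyphosphate with a standard curve. Samples above its range will be diluted and read again.
4. We will divide polyphosphate by total protein and average the technical replicates. Each independent culture will count as one observation.
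5. For each mutant on each day, we will calculate the fractional loss as 1 − (mutant value ÷ parent value).
6. We will report each mutant's mean loss with a 95% confidence interval, along with the difference between mutants, paired by day. The two losses need not sum to one.

We expect PPK1B to be the main producer, but our own measurements will determine the assignment. The conclusion will apply to these cultures under phosphate starvation, and answering it requires no biofilm or motility assays.

If the losses cannot be distinguished, we will report that neither enzyme was shown to dominate. If one disruption removes most of the polyphosphate and clearly more than the other, we will name that enzyme as the main producer under this condition.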